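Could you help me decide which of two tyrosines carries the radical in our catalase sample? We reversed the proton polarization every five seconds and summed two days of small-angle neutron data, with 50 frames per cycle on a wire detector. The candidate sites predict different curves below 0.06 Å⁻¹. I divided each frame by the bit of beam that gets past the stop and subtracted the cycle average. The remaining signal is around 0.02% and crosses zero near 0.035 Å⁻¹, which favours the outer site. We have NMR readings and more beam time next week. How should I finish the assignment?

Hold off on the outer site, because the detector could have produced that crossing. Wire readouts can impose a frame-synchronous ripple of several parts in 10,000, which removing the cycle average leaves intact. In leaked beam it resembles changing transmission, and it runs along the wires to low Q, where it can cancel real signal.

First, undo the division by the leak, and use one scale factor per run.

Next week, measure matched solvent to similar precision, copying your microwave timing, trigger, 50 frames, geometry and beamstop position. Remove each run's own cycle average, then subtract the solvent remainder from the catalase remainder at every Q and frame. Compare the sites against that difference.

The detector may change between visits, so check that both runs show the same row-by-row phase pattern in the leak. Also fit the catalase remainder alone, allowing a smooth background in Q and time, plus polarization-dependent incoherent scattering constrained by NMR. Assign the radical only if both routes prefer the same tyrosine.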